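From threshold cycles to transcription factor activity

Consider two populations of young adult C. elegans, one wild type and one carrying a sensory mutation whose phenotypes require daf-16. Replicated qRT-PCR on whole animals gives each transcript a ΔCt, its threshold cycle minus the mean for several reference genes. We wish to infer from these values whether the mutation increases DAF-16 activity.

A hasty verdict from unchanged sod-3 and mtl-1 would wrongly exclude activation by assuming that all targets respond together. In daf-10, mainly repressed targets respond; other mutants need checking.

Each cycle doubles the product, so the log2 change is L = −ΔΔCt. Activation can thus give negative L for repressed genes such as dod-24 while induced genes remain at zero. Hence, average each class separately.

Other regulators also contribute to L, so remeasure it within daf-16 and daf-12 null backgrounds on identical food. DAF-16 dependence requires L to move toward zero without daf-16, with a significant two-way ANOVA interaction on ΔCt.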